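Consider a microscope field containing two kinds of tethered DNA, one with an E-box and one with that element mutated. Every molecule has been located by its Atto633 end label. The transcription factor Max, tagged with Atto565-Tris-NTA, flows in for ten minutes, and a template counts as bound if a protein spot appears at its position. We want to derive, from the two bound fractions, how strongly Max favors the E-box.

Suppose a fraction p truly binds, while the mapping dye independently captures label on a fraction a. We observe f = p + (1 − p)a, so

f₁ − f₂ = (1 − a)(p₁ − p₂).

The contrast shrinks, and empty positions, lacking dye, cannot supply a. Bleaching leaves remnants, so it cannot guarantee a = 0. Removal can: build a unique restriction site into the labeled primer, map, digest, wash, and add Max, scoring only positions that went dark. Attraction between these labels is reported only qualitatively, so estimate a from mutant DNA as (f_uncut − f_cut)/(1 − f_cut).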